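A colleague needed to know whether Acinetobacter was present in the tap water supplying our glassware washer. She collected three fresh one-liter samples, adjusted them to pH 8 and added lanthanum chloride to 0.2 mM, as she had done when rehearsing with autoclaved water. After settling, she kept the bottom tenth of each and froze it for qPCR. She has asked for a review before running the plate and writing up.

A quick report would treat these samples as concentrated, and might mistake a nondetect for clean water. Without autoclaving, lanthanum can leave nearly all the bacteria suspended, even at pH 8.

She should resample and dissolve 1.68 g of sodium bicarbonate per liter (20 mM) before the lanthanum goes in. The benefit depends on the species and rests on limited evidence, so she should also spike fresh water with her organism and quantify both layers. Finding only a tenth of the total target in the bottom tenth means failure, while over 60% is a reasonable goal.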